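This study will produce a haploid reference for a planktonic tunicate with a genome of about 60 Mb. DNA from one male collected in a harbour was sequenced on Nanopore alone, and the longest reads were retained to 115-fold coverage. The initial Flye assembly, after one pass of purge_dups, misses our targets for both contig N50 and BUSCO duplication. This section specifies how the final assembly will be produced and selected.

We will remove the alternative haplotype's reads and reassemble, because divergent alleles create graph forks that break contigs, and further purging cannot repair them.

Each round will proceed as follows.

1. We will record size, N50, and complete and duplicated BUSCO percentages.
2. We will flag haplotigs with purge_dups, taking fresh cutoffs from the coverage histogram, since filtered regions drop to about half depth.
3. We will align the current reads to the entire assembly, including haplotigs, using LAST and last-split.
4. We will discard reads placed on haplotigs, retaining all others, including unaligned reads.
5. We will run Flye from scratch with a 10 kb minimum overlap and archive the output.

Iteration will end when no haplotigs are found. All rounds will be eligible for selection, except those appreciably less complete than the draft. We will polish the one offering the best compromise between N50 and duplication. Unfiltered reads should map to this haplotype mosaic at full depth, apart from hemizygous or highly divergent regions. Because few assemblies support this procedure, gains will be reported against the once-purged draft.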